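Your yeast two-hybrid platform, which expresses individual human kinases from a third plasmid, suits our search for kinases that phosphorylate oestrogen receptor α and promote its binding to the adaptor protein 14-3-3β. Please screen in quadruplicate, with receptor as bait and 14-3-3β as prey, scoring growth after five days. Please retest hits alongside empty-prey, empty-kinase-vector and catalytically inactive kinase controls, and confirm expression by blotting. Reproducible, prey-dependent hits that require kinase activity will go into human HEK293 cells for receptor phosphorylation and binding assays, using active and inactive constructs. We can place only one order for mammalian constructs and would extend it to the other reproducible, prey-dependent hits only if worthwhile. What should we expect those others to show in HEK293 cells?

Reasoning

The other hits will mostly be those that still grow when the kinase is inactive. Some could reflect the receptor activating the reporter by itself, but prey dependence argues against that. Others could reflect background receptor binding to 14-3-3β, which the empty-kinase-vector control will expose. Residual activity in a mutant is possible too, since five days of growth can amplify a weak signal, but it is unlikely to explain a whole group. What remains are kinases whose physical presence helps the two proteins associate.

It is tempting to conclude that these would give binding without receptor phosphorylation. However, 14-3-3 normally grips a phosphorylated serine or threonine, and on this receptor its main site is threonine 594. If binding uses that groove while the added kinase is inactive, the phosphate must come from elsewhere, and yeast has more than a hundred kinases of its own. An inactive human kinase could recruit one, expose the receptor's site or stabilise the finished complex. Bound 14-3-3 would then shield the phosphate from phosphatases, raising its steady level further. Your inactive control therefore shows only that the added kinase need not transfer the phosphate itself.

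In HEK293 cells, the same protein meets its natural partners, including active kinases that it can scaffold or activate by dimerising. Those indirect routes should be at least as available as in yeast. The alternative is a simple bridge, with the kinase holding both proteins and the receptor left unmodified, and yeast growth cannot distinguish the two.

Yet both accounts explain only what the inactive protein does. Would your screen notice if the active one did something more? Growth scored at five days is nearly a yes-or-no result. Once bridging or scaffolding switches the reporter on sufficiently, further binding caused by phosphorylation may add no visible growth. A kinase held beside the receptor is also well placed to phosphorylate it, so the same protein could do both jobs. Equal growth in yeast therefore need not mean equal behaviour in HEK293 cells, where you will measure phosphorylation and binding on a graded scale.

Expect a mixed group. Some may raise both measurements only when active, while others work in either form or do nothing. Extend your order to active and inactive versions of every reproducible, prey-dependent hit above empty-vector background, and advance those whose active form beats both the inactive form and empty vector at comparable expression. I cannot tell how many will qualify, but I am confident that the yeast result cannot exclude them.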